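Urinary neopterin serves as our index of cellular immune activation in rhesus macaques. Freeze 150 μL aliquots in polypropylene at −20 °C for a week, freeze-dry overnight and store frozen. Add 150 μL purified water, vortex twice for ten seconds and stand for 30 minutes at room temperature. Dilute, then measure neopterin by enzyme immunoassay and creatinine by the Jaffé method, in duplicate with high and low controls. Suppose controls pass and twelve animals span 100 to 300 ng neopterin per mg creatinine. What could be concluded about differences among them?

Dividing neopterin by creatinine corrects for how dilute each urine sample is. Both are measured in the same reconstituted aliquot, so a small error in the water added, or loss of a little dried material, cancels in the ratio.

Could freeze-drying have created the spread? Assay controls that were never dried would not reveal this, but the process would have to destroy or leave undissolved one compound more than the other, and do so very differently among samples. Turning identical ratios into a threefold range would take a selective loss of about two thirds in some tubes and almost none in others. Both compounds are small, nonvolatile molecules with no folded structure to damage, and they tolerate a week frozen and a night of drying well. Restoring the original 150 μL returns them to concentrations at which they were already dissolved, and vortexing followed by 30 minutes of standing is ample. Any small proportional loss shared by all tubes would leave the ranking unchanged.

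The animals therefore really differ in creatinine-adjusted neopterin. A threefold range is far beyond typical assay variation of roughly 10%, although close neighbours, such as 180 and 195 ng/mg, cannot be confidently ordered. Animals near 300 ng/mg were excreting about three times as much neopterin per unit creatinine as those near 100 ng/mg, indicating greater cellular immune activation at the time of sampling.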